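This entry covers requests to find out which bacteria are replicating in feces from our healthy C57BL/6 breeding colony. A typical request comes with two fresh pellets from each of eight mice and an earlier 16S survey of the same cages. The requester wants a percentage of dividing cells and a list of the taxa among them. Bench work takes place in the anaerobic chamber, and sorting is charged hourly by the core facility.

1. Homogenize pellets 1:10 in reduced PBS (1 mg/mL L-cysteine), working anaerobically to protect the bacteria. Remove debris (700 × g, one minute), then separate cells from supernatant (6,000 × g, three minutes).
2. **Always blend the supernatant 1:1 with reduced brain heart infusion plus hemin.** Unsupplemented supernatant looks more gutlike but gives practically no signal, probably because replication stalls. The blend performs similarly to broth.
3. Add washed cells at 1:10 and incubate with 20 µM EdU at 37°C. Allow three hours, since briefer pulses label weakly.
4. Include no-EdU and pure-broth tubes. The first measures background, and the second checks this thinly tested recipe. Labeling only in broth implicates the medium.
5. Fix (40% ethanol), click all tubes (5 µM far-red azide), wash and counterstain with SYBR Green to count total cells.
6. Measure the background-subtracted positive fraction before booking, because cohorts vary. Time needed is target count ÷ (fraction × event rate × recovery).
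7. Sequence input, incubated cells, positives and sheath fluid. Compare positives with incubated cells, because processing alters composition.
8. Report replication potential, since broth was supplied. Note that some growing taxa never label.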